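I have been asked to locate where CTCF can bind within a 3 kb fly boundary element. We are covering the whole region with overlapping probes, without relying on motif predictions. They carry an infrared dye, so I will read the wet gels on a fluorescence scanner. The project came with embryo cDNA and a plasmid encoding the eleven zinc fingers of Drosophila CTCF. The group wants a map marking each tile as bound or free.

Every blank on this map will be a claim that CTCF cannot bind there, so my biggest decision is the protein. The plasmid is tempting, but isolated fingers can leave a real site unshifted, and a different scanner cannot reveal a complex that never formed. The fragment may lack helpful residues or simply fold less well. Evidence on how often it fails is thin, and I would need both constructs side by side to find out for my tiles.

I will therefore clone the entire coding sequence as a GST fusion. E. coli can make enough active protein for this job. I will look for an intact product, calculated at about 120 kDa, and try cooler induction if it breaks down.

The old construct can be a companion, since a fingers-only fusion may separate one bound molecule from two where sites lie close together. Any comparison must be equimolar. Picomoles equal nanograms divided by kDa, making 200 ng of the whole fusion about 1.7 pmol.

My tiles should be 150–250 bp long. Each will initially get 0.2 µg of protein for 15 minutes at room temperature, in PBS at pH 7.4 containing 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). The complexes are bulky, so I will pour 3.5% native polyacrylamide gels in TAE and run them for three hours at 12 V/cm and 4°C.

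I need lanes for GST alone, an established site and unrelated DNA. I will mark a tile free only if it never shifts over a full-length titration that works on the established site. With clean controls, a tile shifted solely by whole protein goes down as bound. If I doubt its specificity, I will find its likely motif and mutate it.

The legend must say that occupancy in embryos needs separate testing.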